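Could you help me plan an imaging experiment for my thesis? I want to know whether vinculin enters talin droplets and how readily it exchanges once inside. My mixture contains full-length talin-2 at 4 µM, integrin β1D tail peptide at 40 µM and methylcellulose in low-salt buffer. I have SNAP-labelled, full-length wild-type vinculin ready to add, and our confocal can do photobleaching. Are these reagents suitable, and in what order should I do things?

Yes, use the wild-type vinculin you have. The construct becomes a problem when vinculin alone must engage closed talin-2. In that case both of its head–tail contacts need disrupting, with N773A/E775A plus K944Q/R945Q/K1061Q. Your mixture contains excess β1D tail, which opens and condenses talin-2 itself, and the resulting droplets recruit wild-type vinculin. You have no cloning to do.

1. Confirm that your talin retains its dimerisation domain, which helps link the network.

2. Prepare 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Account for salt in the peptide and protein stocks, and keep the final amount equal across samples.

3. Check talin and peptide together first. Image after an hour at room temperature, looking for spherical droplets that fuse. If they are sparse, check the salt and titrate the peptide while keeping it in excess.

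4. Repeat with labelled vinculin included in the premix. Run a sample without peptide, which should stay essentially free of droplets, and one without talin to reveal any vinculin aggregates.

5. Measure recruitment as the background-subtracted vinculin intensity inside a droplet divided by that in the surrounding solution. Use unsaturated images and droplets comfortably larger than the optical resolution. A ratio above one indicates enrichment. A free-dye control will show whether the label itself accumulates.

6. Bleach a region of fixed size in similarly sized droplets and follow recovery. Correct for fading with an unbleached droplet, then report the recovery half-time and mobile fraction.

7. Repeat with independent mixtures, recording the time since mixing. Droplets can become less dynamic as they mature, so compare them at equal ages.

Describe the result as recruitment of wild-type vinculin into peptide-induced talin droplets, which is exactly the question you set out to answer.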